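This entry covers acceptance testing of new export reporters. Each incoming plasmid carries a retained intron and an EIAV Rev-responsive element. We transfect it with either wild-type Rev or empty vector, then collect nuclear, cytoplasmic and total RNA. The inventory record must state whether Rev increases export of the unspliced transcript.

1. Keep the standard two conditions. Mislocalization confounds multimerization tests using L95D, which call for a C-terminal SV40 nuclear localization signal or E109K instead. Wild-type Rev reaches the nucleus unaided, so neither is needed here.
2. Check fraction markers, because nuclear leakage mimics export.
3. Quantify unspliced RNA in all three samples, including controls without reverse transcriptase to reveal plasmid contamination.
4. Record the reporter as Rev-responsive if Rev reproducibly raises its cytoplasmic amount and share, since empty vector defines the baseline.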